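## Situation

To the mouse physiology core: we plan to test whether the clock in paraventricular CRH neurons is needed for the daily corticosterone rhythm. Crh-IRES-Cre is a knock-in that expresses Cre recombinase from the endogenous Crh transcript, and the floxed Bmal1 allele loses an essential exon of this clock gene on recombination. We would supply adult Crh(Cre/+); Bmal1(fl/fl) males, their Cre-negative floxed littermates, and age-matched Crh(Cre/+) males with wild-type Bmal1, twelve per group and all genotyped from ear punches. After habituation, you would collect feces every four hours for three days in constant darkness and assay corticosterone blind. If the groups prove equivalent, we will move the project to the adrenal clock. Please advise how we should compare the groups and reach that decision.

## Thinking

Your decision rests on finding no difference, so we have asked what could make these groups look alike even if the paraventricular clock matters.

The knock-in could itself alter Crh expression, and the loxP sites could affect Bmal1, but your two control groups cover those possibilities. Cre will also act in CRH cells elsewhere. That would complicate the attribution of a defect, but it is unlikely to cancel one exactly. In darkness, animals drift out of phase and can flatten a group average, which we can avoid by fitting each mouse separately.

The harder question is whether the intended difference exists at all. An ear punch establishes which alleles a mouse inherited, but cannot show that both Bmal1 copies were removed in its paraventricular neurons. Cre made from the Crh transcript follows the expression of that gene, and floxed alleles differ in how readily they recombine, so even a well-labeled Cre reporter would not settle this. If a substantial share of neurons kept one working copy, their output might sustain the hormone rhythm. All three groups would then agree, and neither control would reveal why. We do not know that deletion is incomplete in this cross, but the risk bears directly on your decision.

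We would therefore begin with a few spare mutants and floxed littermates, staining for BMAL1 protein in paraventricular cells identified by Crh RNA, at a time when control staining is high. Neighboring Crh-negative cells will show that the stain worked. If many CRH neurons retain BMAL1, the deletion needs improving before collection begins.

Otherwise, run the study as designed. We would estimate amplitude, mean level and day-to-day consistency of peak timing for each mouse, then compare mutants with each control against equivalence margins agreed beforehand. A nonsignificant difference with wide confidence intervals would be inconclusive.

Move to the adrenal only if deletion is nearly complete and the intervals fall within those margins. You could then be reasonably confident that lifelong loss of this clock spares the fecal corticosterone rhythm under these conditions.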